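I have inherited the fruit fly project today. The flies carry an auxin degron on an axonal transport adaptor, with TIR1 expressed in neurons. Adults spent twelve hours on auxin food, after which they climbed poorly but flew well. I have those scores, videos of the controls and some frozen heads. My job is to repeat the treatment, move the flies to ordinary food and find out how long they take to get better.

A behaviour can outlast the protein that supports it by many hours, and each behaviour has its own delay. Good flight at twelve hours may only mean that flight has not failed yet. Ordinary food will not restore the adaptor at once, so flight could collapse while climbing improves. If I followed climbing alone, I would miss that.

First I need both onset times. I will keep flies on auxin continuously and test from 1 to 24 hours, longer if necessary, staggering the starts so that ages match. Delays from worms or fly larvae cannot stand in for these.

Next I will blot heads after the twelve-hour feed and through washout. If the total time at low protein exceeds the onset time for flight, I should anticipate a late decline. Rapid protein return would make that less likely.

Either way, I will score climbing and flight at transfer, 24 hours and 48 hours against age-matched controls. If flight fails while the adaptor is still scarce, I cannot call the damage permanent. Flying may just require more protein.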